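# Give GMP cultures about three weeks to make dendritic cells

Progenitors that make the same cell type in the same medium do not necessarily share a harvest day. When sorted mouse marrow progenitors are cultured with the growth factor GM-CSF, CD11c+ MHC II-high dendritic cells (DCs) from monocyte-dendritic cell progenitors (MDPs) peak within a week. Those from granulocyte-monocyte progenitors (GMPs) peak after the second week. Marrow Ly6C+ GMPs and FLT3-negative common myeloid progenitors are similarly slow.

The usual one-week harvest therefore suits MDPs but makes a productive GMP culture look poor. Adding a couple of days still misses the peak.

The starting progenitor causes this difference. It persists when both types share a well, when supporting marrow filler cells are omitted and when cell input is doubled. Why GMPs take so long is unresolved. They may need time to pass through intermediate stages, or their progeny may wait for signals from the ageing culture. Either way, culture them longer.

Waiting costs about two more weeks of feeding and complicates comparisons. Late GMP-derived DCs are mostly positive for the surface receptor CD32b, and early MDP-derived DCs are mostly negative. By day 21, however, MDP-derived DCs have nearly the same transcriptome as GMP-derived ones and appear to be CD32b-positive too. Comparing each lineage at its own peak confounds origin with culture age.

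**What to do**

- Plan about three weeks for GMPs. Day 21 is a workable harvest, although the exact peak day isn't established.
- One working setup is 500 sorted progenitors with 50,000 congenically distinct marrow fillers per well of a 48-well plate, in DMEM-based medium with 7% fetal bovine serum and 3% GM-CSF-conditioned medium. Replace half with fresh GM-CSF medium every three to four days.
- Identify origin by the congenic marker, such as CD45.1 versus CD45.2, rather than by CD32b alone.
- When comparing lineages, include cultures of the same age.

This timing holds for C57BL/6-background cells in GM-CSF-conditioned medium. It isn't established for other strains or media, purified GM-CSF, added IL-4, FLT3 ligand cultures or human cells. In GM-CSF-treated mice, transferred GMPs still lag MDPs, but their DCs peak in marrow and spleen at about one week.

If your culture system differs, seed replicate wells from one GMP sort and compare absolute numbers of live GMP-derived DCs on your usual harvest day and on day 21. A clearly higher late count means your usual harvest is too early.

By default, harvest mouse MDP cultures around day 7, and keep feeding GMP cultures for about three weeks even if DCs are scarce after one week.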